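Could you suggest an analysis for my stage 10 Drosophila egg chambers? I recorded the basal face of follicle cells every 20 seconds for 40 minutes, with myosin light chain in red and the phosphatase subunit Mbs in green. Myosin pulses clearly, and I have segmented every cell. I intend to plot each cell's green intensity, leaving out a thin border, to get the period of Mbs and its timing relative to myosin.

Make your main measurement in a small area where myosin accumulates, and keep the cell average for comparison. During a basal pulse, phosphatase redistributes toward that area while its overall basal level stays nearly constant. Your planned plot could therefore look flat even when Mbs oscillates well.

Dropping the border will not rescue it. For a patch covering fraction p of the cell and drawing evenly from the remainder, an enclosing mask covering fraction f retains p(1 − f)/[f(1 − p)] of the local amplitude. With p = 0.2 and f = 0.8, that is one sixteenth.

1. Register each cell on its centroid and average the red frames.
2. Center a square on the brightest medial patch, within its half-maximum contour and away from junctions. Keep the green channel hidden while doing this.
3. Lock the square to the cell. Choosing fresh bright pixels each frame can introduce correlations, so let it move only if the pulse itself travels.
4. Since no optimal size is known, test several on a few cells. Adopt the smallest that gives a stable delay as your common rule.
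5. Export red and green means from the square and the complete basal outline. Correct bleaching and divide each series by its mean.
6. Read the period from the local autocorrelation's first peak after zero lag.
7. Read the delay from the maximum of corr[myosin(t), Mbs(t + τ)], with positive τ meaning Mbs follows. Phase equals 360° × delay / period.
8. Repeat for the complete outline. Pulsing confined to the square supports redistribution, whereas pulsing at both scales suggests net recruitment.

Expect a local period of roughly six to seven minutes, with Mbs about a minute behind. Confirm that the surroundings dim as the patch brightens and that larger squares weaken the signal. Finally, image an inert fluorophore for contraction and focus artifacts, and stain endogenous Mbs at different pulse stages to check the tag.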